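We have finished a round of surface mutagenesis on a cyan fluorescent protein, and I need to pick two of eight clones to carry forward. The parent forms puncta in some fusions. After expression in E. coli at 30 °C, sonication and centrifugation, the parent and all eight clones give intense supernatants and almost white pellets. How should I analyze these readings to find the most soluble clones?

Those readings cannot settle it. Aggregates can be fully fluorescent, and sonication can disperse them into the supernatant, making a poor clone resemble a good one. Repeat the extraction with mild detergent and no sonication.

Grow replicates of the clones, parent, mEGFP and empty vector, keeping temperature, maturation and freezing identical. Suspend each pellet gently in 4 mL of B-PER per gram and rock for 15 minutes at room temperature. Keep some total lysate, spin the rest above 20,000 × g for 10 minutes, and resuspend each pellet in B-PER to its supernatant's volume.

Using linear, background-subtracted readings, rank by supernatant fluorescence divided by supernatant plus pellet fluorescence. That sum should approximate the total. Differences within replicate scatter are ties. If mEGFP extracts poorly, freeze-thaw every sample to improve lysis. Run SDS-PAGE to catch dark protein.

Support for this approach is informal and varies between labs, so lyse split cultures of the parent and mEGFP both ways to check it. Your two winners still need size-exclusion chromatography and tests in mammalian cells.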